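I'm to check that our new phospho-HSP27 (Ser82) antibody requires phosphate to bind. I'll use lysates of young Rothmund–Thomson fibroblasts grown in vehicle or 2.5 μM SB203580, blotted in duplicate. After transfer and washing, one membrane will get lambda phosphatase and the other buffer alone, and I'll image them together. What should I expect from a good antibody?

Phosphatase inhibitors in the lysis buffer won't interfere, since I'm treating washed membranes. I do notice a site with several possible kinases, in cells where only one pathway is blocked. Such a signal can survive a working drug. In these fibroblasts phospho-HSP27 can do just that, by an unknown mechanism, so proving p38 inhibition would require loss of MK2's upper band.

But that misleads only if I use the band to judge the drug. I'm comparing each lysate with itself, and phosphatase removes the phosphate whichever kinase attached it.

I'll proceed as planned, using identical exposures. The buffer membrane should show a band near 27 kDa, possibly just as strong in the drug lane. If phosphatase abolishes that band, the antibody passes.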